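**Classifying early-born cortical neurons**

A zebrafish researcher might expect one heat shock to suffice for an irreversible genetic switch. Yet when that switch unlocks DNA barcode editing, most barcodes stay unedited, probably because each pulse flips few cells. Many mild pulses do much better. Applying a treatment to a population doesn't ensure that it reaches everyone.

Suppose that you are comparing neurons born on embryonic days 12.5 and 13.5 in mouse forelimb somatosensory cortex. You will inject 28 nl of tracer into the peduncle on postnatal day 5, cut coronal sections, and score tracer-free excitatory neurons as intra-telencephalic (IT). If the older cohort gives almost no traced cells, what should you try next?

Your injection is the single shock, and blank neurons may simply have escaped it. Small peduncle injections favour day 13.5 and miss the non-callosal day 12.5 cohort, so scoring blanks as IT can reverse the birth order. Unlike extra shocks, extra subcortical tracer is an untested fix. Label IT neurons themselves:

1. Operate on postnatal day 5, before transient callosal axons are pruned.
2. Saturate the callosum with 0.5% fluorescent cholera toxin B, starting from the barrel-cortex sites (1.0 and 1.4 mm behind bregma, 0.5 mm lateral) and adjusting them in pilots, since forelimb fibres may cross further forward.
3. Spread about 460 nl per site over depths of 1.05–1.35 mm.
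4. On day 10, in well-filled brains, score traced neurons in the opposite hemisphere as IT. Record those missed by both routes separately.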